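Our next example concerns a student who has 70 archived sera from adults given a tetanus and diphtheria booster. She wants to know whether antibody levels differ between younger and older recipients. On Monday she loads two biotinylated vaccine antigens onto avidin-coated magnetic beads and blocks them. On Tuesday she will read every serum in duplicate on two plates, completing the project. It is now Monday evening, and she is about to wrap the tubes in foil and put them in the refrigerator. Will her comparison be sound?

Most people refrigerate their coupled beads, and the weakness of that habit is that the attached protein can change long before the bead does. When a batch supplies plates for weeks or months, some antigens may read progressively higher and others lower. Biotinylated antigens on avidin are particularly prone to this, and no single plate factor repairs it. For that kind of project, you would freeze single-use portions at −80°C straight after preparation and confirm that each antigen tolerates a thaw.

Now look at her calendar. The beads are made on Monday and used on Tuesday. They never spend weeks in storage, and every serum meets beads of the same age. There are no later plates to disagree with the early ones. The avidin may have caught your attention, but it gives her no reason to change this plan. Freezing would add handling and a validation run for no benefit.

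So she should leave the tubes at 4°C in the dark. Tomorrow she resuspends and pools the beads, spreads both age groups across the plates, includes her normal blanks and controls, and compares the groups as intended.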